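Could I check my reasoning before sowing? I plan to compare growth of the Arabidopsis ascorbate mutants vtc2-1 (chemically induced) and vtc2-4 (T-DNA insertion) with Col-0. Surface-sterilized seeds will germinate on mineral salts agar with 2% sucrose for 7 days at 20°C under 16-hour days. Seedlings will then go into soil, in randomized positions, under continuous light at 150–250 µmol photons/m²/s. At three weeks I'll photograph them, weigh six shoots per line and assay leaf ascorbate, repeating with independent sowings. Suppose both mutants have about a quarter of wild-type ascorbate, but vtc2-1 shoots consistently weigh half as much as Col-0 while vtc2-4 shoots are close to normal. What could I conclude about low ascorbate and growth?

I start by asking what separates these lines besides ascorbate. Chemical mutagenesis scatters many mutations through a genome, and some can survive backcrossing, particularly near the selected gene. Comparing vtc2-1 with Col-0 therefore tests a whole genetic background. One additional recessive mutation could easily halve shoot weight. The T-DNA line may have its own extra changes, but it would be quite a coincidence if one almost exactly cancelled a twofold growth defect.

Next I wonder whether continuous light really affects both mutants equally. It could increase oxidative load, but with the same ascorbate shortage, both should suffer similarly if that shortage is what matters. If only vtc2-1 is sensitive, I still need another difference between the lines to explain it. The lighting could alter the size of the gap and limits how far I would generalize, but it doesn't undermine the comparison.

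I also ask whether equal leaf ascorbate at three weeks could hide an earlier difference. For that to explain the result, vtc2-1 would have to be substantially more deficient as a seedling and then converge. That seems unlikely, especially as vtc2-4 is the disruption allele and should be at least as severe.

I would conclude that having about a quarter of normal ascorbate is not sufficient to cause a large growth defect under your conditions. The small size of vtc2-1 most likely comes from a second mutation, although an unusual effect of that allele remains possible. A slight growth cost, or a requirement for the remaining ascorbate, is not excluded. Go ahead and sow. To identify the cause, backcross vtc2-1 to Col-0 and score genotype, ascorbate and size in the F2. Normal-sized, low-ascorbate vtc2-1 homozygotes would show that the traits separate.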